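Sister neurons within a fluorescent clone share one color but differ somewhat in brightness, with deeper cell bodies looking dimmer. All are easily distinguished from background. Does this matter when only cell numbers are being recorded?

No. As long as every cell is clearly distinguishable from background, brightness differences won't affect the count. Deeper cell bodies normally look dimmer because tissue scatters light, and sisters also differ in age and accumulated fluorophore.

Keep your current settings and count through the individual optical sections, since a maximum projection can hide a dim cell beneath a bright one. Marking each soma in Fiji's Cell Counter helps you avoid counting it twice.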